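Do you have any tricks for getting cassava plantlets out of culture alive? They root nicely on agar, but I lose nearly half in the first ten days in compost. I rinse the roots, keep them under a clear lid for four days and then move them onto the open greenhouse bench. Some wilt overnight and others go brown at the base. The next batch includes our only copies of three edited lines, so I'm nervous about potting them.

Keep those three lines in culture until you have backups. Take nodal cuttings, root at least five per line, and practise on spare plants meanwhile.

You probably have two problems. Overnight wilting suggests that the drop in humidity is too sudden, as four days is short for cassava. Keep the lid closed for seven to ten days, then vent it a little more each day over another two weeks, closing it again if leaves flag. Aim for 25 to 30°C with about 50% shade, and never let direct sun hit the lid.

Browning at the base suggests rot from wet compost or damaged roots. Use a pasteurised, free-draining mix, such as equal parts peat or coir and perlite, in small pots. Moisten it to the feel of a wrung-out sponge, and keep the air humid without leaving water in the tray. Wash off all the agar in lukewarm water, and plant no deeper than before. If rot persists, use a damping-off drench, tested on spares first.

Pot plantlets at about 5 to 8 cm, while the brittle roots are still short, and loosen the vessel lids a few days beforehand. Start quarter-strength feed after two weeks. A clear bag over each pot lets you wean plants individually and stops rot spreading, and a new leaf is your cue to start opening it.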